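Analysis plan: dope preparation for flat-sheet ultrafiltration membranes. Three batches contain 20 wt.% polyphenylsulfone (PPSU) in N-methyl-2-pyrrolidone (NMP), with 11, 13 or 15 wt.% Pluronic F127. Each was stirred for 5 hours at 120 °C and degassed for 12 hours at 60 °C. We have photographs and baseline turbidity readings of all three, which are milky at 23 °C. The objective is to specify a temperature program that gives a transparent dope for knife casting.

The primary treatment will be a chill-and-return cycle. We will not search for a warm clearing point, because these compositions demix on heating and are two-phase from 20 °C to about 200 °C, where NMP boils.

1. With all heating finished, gently remix any layers and divide each batch into sealed vials.
2. Keep one reference vial per batch on the bench. Place the others at about −16 °C, retaining any that gel.
3. Withdraw vials after several holds, including overnight, since the necessary duration is not established.
4. Let them reach 20–25 °C unopened and unheated, allowing a few hours.
5. Score a vial as castable if it is transparent, flows smoothly and has neither layers nor lumps. Residual haze calls for a longer chill before any recipe change.

Clarity will be interpreted as a metastable state that persists because demixing resumes slowly. The secondary outcome is therefore working time, measured by following turbidity at room temperature. The final program will specify the shortest effective chill, followed by prompt casting with unheated glass and knife.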